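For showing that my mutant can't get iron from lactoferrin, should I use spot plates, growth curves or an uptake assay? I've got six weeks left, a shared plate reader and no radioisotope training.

I'd use spot plates as the main evidence. They answer your question directly, are quick to repeat and don't depend on the shared reader. Skip the uptake assay, since isotope training and optimisation could swallow your six weeks.

Spend the first week finding the chelator range where background growth stops and the parent grows strongly on lactoferrin, while a known lactoferrin receptor mutant, if you have one, fails. For an organism that can't use Desferal, 25 to 100 µM is a sensible range to try. Spread iron-starved cells, then spot 5 to 10 µl of iron-loaded lactoferrin at about 10 mg/ml, desalted to remove free iron. Include buffer and an iron source that bypasses your mutation, such as haemin if your species uses it. Photograph at 24 and 48 hours, and repeat on three separate days.

Run the parent, the mutant and ideally a complemented strain together at both ends of that range, since high chelator levels can make a gene that only helps look essential. You want the mutant to fail on lactoferrin, grow on the alternative source and recover when complemented. If you still need that strain, start making it now, as it will be the slowest step.

Growth curves are the better choice if the defect looks partial or the plates won't give clean halos, so book two or three overnight reader slots around week four. If you can't get them, hourly OD readings from flasks will do. Use plasticware or acid-washed glass to keep stray iron out.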